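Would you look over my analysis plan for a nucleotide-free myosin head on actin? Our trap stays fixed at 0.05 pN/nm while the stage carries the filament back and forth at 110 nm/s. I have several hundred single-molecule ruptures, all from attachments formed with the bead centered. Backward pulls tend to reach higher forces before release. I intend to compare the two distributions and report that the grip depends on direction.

Your plan is sound. Directional differences need a second look when they come from jumping the trap, because a sudden load may alter the bond and give an asymmetry that disappears with gentle pulling. Your stiffness times speed is only 5.5 pN/s, and compliance will lower that further, so there is no such spike here. Go ahead and compare the forward and backward rupture forces with a Kolmogorov–Smirnov test, and bootstrap the difference in medians. If the difference holds, report a direction-dependent grip and state the loading rate alongside it.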